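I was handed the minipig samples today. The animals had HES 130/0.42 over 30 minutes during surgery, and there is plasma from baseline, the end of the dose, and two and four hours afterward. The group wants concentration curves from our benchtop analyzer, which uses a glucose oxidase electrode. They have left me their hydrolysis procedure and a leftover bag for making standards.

An electrode changes the readout, but I am still relying on an enzyme that misses hydroxyethylated glucose. Could I at least trust the earliest post-dose tube? No, because the animals had been cleaving and clearing starch for half an hour by then. Most of the rise in substitution is already in that tube. I should expect a total-glucose result about 15–30% above the electrode's, both there and at four hours.

So I need o-toluidine for the whole curve. I will take plasma and bag standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization, read each both ways, and report the o-toluidine concentrations.

To compare instruments, I will spike ice-cold baseline plasma and work it up immediately. Aligning them on the end-of-dose tube would hide the bias.

Substitution is one minus the ratio of unsubstituted to total glucose, and the bag should give about 0.42. I will examine the initial jump separately from any later creep. My expected range has little evidence behind it, so I won't use it as a multiplier.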